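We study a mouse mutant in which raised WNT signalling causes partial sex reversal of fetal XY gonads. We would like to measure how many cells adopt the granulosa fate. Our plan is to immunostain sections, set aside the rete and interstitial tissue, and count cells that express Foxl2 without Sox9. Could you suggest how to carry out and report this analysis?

Your definition may also capture supporting-like cells. With Znrf3 loss, these become numerous, express Foxl2 and appear to extend outside the rete, so check your mutant by adding Pax8 to the stain. Threshold it against negative-control background, because the most ovarian-looking of them stain weakly. Report Foxl2/Pax8 cells separately, and call Foxl2 cells lacking Pax8 and Sox9 only candidate granulosa cells. This approach has not been validated, and no known marker distinguishes the types reliably. Before claiming proportions, confirm them with single-cell transcriptomes from individual gonads and matched XX and XY controls.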